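Use this approach when choosing survey methods for an elusive small mammal or interpreting a survey that missed it.

Trusting cameras because they record other species can greatly overstate the evidence for absence. In Queensland grassland, baited white-flash cameras facing down over cleared ground outperform box traps for planigales and long-haired rats, yet confirm Julia Creek dunnarts very roughly a tenth as often per night. Counting every ambiguous record as the target raises that to nearly half.

Species probably respond differently to each device. This dunnart may avoid the flash or cleared ground, though older camera bait or different survey seasons could instead explain part of the gap.

Results differ between labs, so check detection rates by alternating traps and cameras in short blocks on an occupied grid. Use equally fresh bait, and score ambiguous images both ways. If one method clearly lags, try the other first.

For each method, estimate p as independent target detections divided by working trap-nights. One way to separate camera events is to require ten-minute gaps. The chance of at least one detection in n trap-nights is P = 1 − (1 − p)^n, and reaching probability C takes ln(1 − C)/ln(1 − p) trap-nights. Recalculate with Poisson confidence limits on the count. The formula assumes constant, independent detection, so recaptures or a sparser population can make it optimistic. Report P with every non-detection, and call the survey inconclusive when it is low.

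For Julia Creek dunnarts in this grassland outside rodent plagues, use box traps rather than this camera setup. One design uses 100 traps spaced 50 m apart for seven nights in the cool, dry season. Its bait is 980 g of peanut butter to 250 g of raw bacon, renewed about every four days. Repeat sessions, since even a full one can miss the species.

The gap is known from one park in a non-plague year. For other populations, or with infrared cameras, horizontal cameras or drift fences, treat blanks as inconclusive until you have a matching detection rate, and check before replacing equipment.

Cameras are the better choice in this grassland for listing species or finding planigales and long-haired rats, and they can beat traps for other dunnarts. During rat plagues, they can also find Julia Creek dunnarts that traps miss, probably because rats fill or trigger the traps. Try cameras when that happens.

By default, use the method that best detects your target at occupied sites, or the cheaper one if they match.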